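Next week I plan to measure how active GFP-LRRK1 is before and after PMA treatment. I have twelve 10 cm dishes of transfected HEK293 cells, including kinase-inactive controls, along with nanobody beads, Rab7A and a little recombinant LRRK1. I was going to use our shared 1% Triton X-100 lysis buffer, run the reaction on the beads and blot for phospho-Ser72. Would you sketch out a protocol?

Make fresh lysis buffer with 0.3% (w/v) CHAPS replacing Triton, plus phosphatase and protease inhibitors. Triton would give you plenty of LRRK1 with misleadingly little activity. CHAPS, like the pricier 1% digitonin, leaves it performing more like recombinant enzyme.

Starve the cells of serum overnight, then give 160 nM PMA or vehicle for 30 minutes. Lyse on ice, clarify, and bind 1 mg of lysate to 10 µL of beads for two hours in the cold. Use Triton-free washes: two with 500 mM NaCl, one with 150 mM NaCl and one with kinase buffer.

Add 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. Compare (phospho-Rab7A / total Rab7A) / LRRK1 signal against your recombinant and inactive controls. Expect roughly sevenfold stimulation.

The detergent advice rests on little data, so lyse a matched pair of dishes in Triton to check it. The shared buffer still suits plain phospho-Rab7A lysate blots, where it extracts about twice as much Rab7A.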